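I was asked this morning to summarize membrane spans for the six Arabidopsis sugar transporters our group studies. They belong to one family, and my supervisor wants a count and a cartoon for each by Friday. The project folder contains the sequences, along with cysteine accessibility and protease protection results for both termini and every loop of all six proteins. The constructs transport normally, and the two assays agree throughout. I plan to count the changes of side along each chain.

Does it matter that these proteins are all related? It would if I were taking counts from a sequence predictor on the strength of its benchmark score. A single blind spot could then affect all six, and their agreement would look reassuring. Reports of that problem concern GPCRs and vary between labs, so in that case I would try several programs on characterized transporters to see whether it applied here.

But the folder gives me a measured location for every loop and both ends of each protein. I am not filling gaps with software or extending a result to untested relatives. The constructs work, and two different assays give the same map. A predictor's weakness has no way into these numbers, so I have no reason to score tools or assemble a weighted vote.

I will keep to my plan. I will order the mapped sites from the N-terminus, count one span for each change of side, and draw the six cartoons with those sites marked. The caption will name both assays.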